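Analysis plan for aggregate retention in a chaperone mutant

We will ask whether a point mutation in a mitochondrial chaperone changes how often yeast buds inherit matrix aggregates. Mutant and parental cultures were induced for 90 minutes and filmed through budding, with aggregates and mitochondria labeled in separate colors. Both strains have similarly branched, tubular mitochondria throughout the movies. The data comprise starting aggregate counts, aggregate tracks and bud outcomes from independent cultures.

The two strains share a tubular mitochondrial shape, which allows a direct comparison. Retention becomes hard to interpret when a mutation produces nets, as deleting DNM1 does by leaving fusion unopposed. Nets concentrate aggregates and can conceal a defect, which is why tests of fission rely on tubular dnm1Δ fzo1Δ cells. Our mutant forms no nets, so we will compare it with its parent without constructing further strains.

The primary outcome will be the number of buds receiving at least one aggregate divided by the number scored. A scorer unaware of genotype will assess roughly 150–300 cells per strain. We will calculate the proportion for each culture and report the difference between strains with a confidence interval, treating cultures as replicates.

Because a chaperone mutation may alter how many aggregates form, we will repeat the comparison at matched starting counts. Aggregate number over time and mean distance from the centroid will describe clustering. Greater inheritance at matched counts will be read as weaker retention of this reporter in the mutant.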